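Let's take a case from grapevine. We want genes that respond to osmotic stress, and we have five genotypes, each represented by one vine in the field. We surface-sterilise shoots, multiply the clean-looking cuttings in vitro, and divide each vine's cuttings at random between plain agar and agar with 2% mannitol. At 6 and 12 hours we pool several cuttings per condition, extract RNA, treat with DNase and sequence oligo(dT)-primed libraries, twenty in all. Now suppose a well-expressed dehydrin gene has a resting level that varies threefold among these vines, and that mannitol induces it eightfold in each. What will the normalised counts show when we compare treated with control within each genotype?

Within a genotype, the resting level appears in both numerator and denominator. A vine resting at 100 normalised counts rises to 800, and one resting at 300 rises to 2,400. The question is whether any step disturbs that ratio.

Surface sterilisation leaves internal viruses untouched, and multiplication in vitro propagates them even in clean-looking cuttings. They could alter stress gene expression, and polyadenylated viral RNAs would enter oligo(dT) libraries. With one vine per genotype, infection is therefore inseparable from genotype as a cause of the threefold baseline spread. However, treated and control cuttings come from the same vine, are assigned at random and are pooled, so they should carry similar loads. Twelve hours leaves little time for those loads to diverge, and viral reads mainly cost depth when normalisation uses grapevine genes. Any effect of infection on inducibility is already included in the stated eightfold response.

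Cutting, opening vessels and moving shoots onto fresh agar can cause wounding and brief water loss, both of which can induce dehydrins. That would compress the ratio if it raised the controls substantially, but both arms receive the same handling and are harvested at matching times, and the stated induction is the effect of mannitol on top of that. Mannitol at 2%, about 110 mM, is a mild osmoticum and should not damage the tissue or its RNA appreciably within this period.

Extraction, DNase treatment and oligo(dT) priming recover a given transcript with similar efficiency in both arms, as does read mapping within one genotype. Strongly induced transcripts could take a larger share of the library and depress simple per-million values, but mild stress is unlikely to shift composition greatly, and median-of-ratios or TMM normalisation corrects for it.

The normalised counts should show about eightfold higher dehydrin expression with mannitol in every genotype, a log2 fold change near 3, at each time point where that induction holds. Absolute levels will still vary about threefold among vines in both conditions, without obscuring the response.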